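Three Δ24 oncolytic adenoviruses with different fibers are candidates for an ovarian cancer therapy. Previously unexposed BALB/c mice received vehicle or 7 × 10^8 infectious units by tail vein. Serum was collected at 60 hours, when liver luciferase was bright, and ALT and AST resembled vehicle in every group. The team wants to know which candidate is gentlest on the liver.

Most people would compare enzymes at peak expression, assuming injury peaks then too. Consider how the reading arises:

Serum enzyme = baseline + uncleared early release + uncleared late release.

Early release tracks the death of Kupffer cells, the liver's macrophages, probably triggered by incoming capsids within the first hour. Those enzymes can clear by 60 hours. Late release is linked to viral gene expression in the liver, takes longer to develop, and can be severe. One reading cannot determine both terms, so neither time alone establishes safety.

It follows that every group, including vehicle, needs bleeding at about 12 hours and at 48–72 hours. Measure ALT, AST and LDH, since ALT alone may not separate capsids early. Because the early term likely depends on capsid load, record particle doses too. At each time, compare vectors by one-way ANOVA with Tukey's test.

For some Δ24 vectors in BALB/c mice, the late term is negligible. That evidence is thin and laboratories disagree, so check your vector, dose and strain against vehicle at 6, 12, 24, 48 and 72 hours.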